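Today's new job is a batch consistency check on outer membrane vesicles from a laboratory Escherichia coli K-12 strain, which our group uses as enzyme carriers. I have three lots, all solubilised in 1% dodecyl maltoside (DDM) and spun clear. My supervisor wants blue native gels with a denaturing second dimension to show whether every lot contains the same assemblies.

I cannot compare assemblies that blur together, and dissolved vesicle lipid may cause that however well I spin. Before any dye goes in, I will dilute a portion tenfold with cold native sample buffer containing 0.5% DDM, then restore its original volume on a 100 kDa ultrafilter. Large complexes should stay behind while much of the detergent, and perhaps lipid, passes through. Since this remedy comes from a different bacterium, I will check it against untreated material at equal protein loads. If the spots sharpen, all three lots get washed.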